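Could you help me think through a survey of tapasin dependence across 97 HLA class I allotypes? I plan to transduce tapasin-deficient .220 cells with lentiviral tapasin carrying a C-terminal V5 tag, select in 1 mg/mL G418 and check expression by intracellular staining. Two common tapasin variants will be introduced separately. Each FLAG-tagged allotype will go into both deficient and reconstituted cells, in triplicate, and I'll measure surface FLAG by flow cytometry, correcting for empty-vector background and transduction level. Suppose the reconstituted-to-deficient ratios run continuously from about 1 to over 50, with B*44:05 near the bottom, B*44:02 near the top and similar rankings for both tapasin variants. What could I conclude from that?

Let's ask what this kind of rescue assay relies on. It was established with untagged tapasin and a few well-characterized allotypes in .220 cells, which retain human TAP and the other loading machinery. We keep that background but add two tags and many allotypes.

The V5 tag deserves a look because C-terminal tagging assumes that the terminus is dispensable. Tapasin ends in a dilysine ER retrieval signal, which an extension should mask. However, peptide editing is luminal and TAP binding uses the transmembrane segment, and even soluble tapasin can restore substantial class I surface expression. To overturn the survey, the tag would have to cripple rescue or reorder allotypes widely. A roughly 50-fold rescue at the top, with B*44:02 and B*44:05 at their expected ends, argues strongly against that, although exact ratios could shift.

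Next, we rely on surface signal reflecting successful loading. FLAG avoids the unequal affinities of HLA antibodies, but it does not report peptide quality. Poorly loaded molecules are mostly retained or quickly lost at 37 °C, and each allotype is compared with itself, so this is a reasonable measure. A ratio near 1 still allows tapasin to change which peptides are presented.

Finally, the ratio needs a measurable denominator. If the deficient signal is 2% of the rescued signal, a background error of one percentage point moves a ratio of 50 to between 33 and 100. That blurs the order among the most dependent allotypes but cannot move them to the bottom.

We can conclude that tapasin dependence for surface expression is a graded, allotype-specific property spanning roughly 50-fold or more in these cells. The two B*44 allotypes differ only at residue 116, so a single substitution can span most of that range. The similar rankings indicate that the HLA allotype largely sets the order, whichever of these two tapasin variants is present.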